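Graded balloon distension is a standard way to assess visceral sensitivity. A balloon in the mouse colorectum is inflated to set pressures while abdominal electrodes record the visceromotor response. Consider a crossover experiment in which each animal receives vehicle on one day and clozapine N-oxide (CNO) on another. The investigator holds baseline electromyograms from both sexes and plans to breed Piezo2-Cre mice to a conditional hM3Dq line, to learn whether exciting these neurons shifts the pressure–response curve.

The choice of animal must be corrected first, because changing the recording instrument does nothing to make lineage-wide activation safe. Females of this cross die at the 1–3 mg/kg CNO tolerated by males. Labored breathing lasting hours occurs above roughly 0.01 mg/kg, irrespective of estrous stage, and as little as 78 pmol intrathecally produces dyspnea. Activation of airway afferents is the suspected cause. Neither dose reduction nor spinal injection has an established working range, so expression should be anatomically restricted from the start.

1. Select Piezo2-Cre mice free of the hM3Dq transgene. Retain males in the design as positive controls.
2. Prepare retrograde AAV encoding hSyn-DIO-hM3Dq-mCherry by adding about 5 µL to 20 µL of saline. Optimize the quantity by trial labeling.
3. Deliver it to four points in the muscular wall of a 1 cm length of colon, about 3 cm from the anus, without entering vessels or the lumen.
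4. Leave two months for the receptor to accumulate.
5. On each test day, obtain a baseline curve and administer vehicle or 2 mg/kg CNO intraperitoneally, in counterbalanced order. Observe respiration carefully in the first subjects.
6. Repeat distension within one to two hours, confirming this interval in a pilot because it originates in transgenic males.
7. Examine the ganglia. T13–L2 and L6 should contain mCherry, whereas L4 should not. Vagal and upper thoracic ganglia are useful further checks.
8. Fit the sexes separately and formally test the sex-by-treatment interaction.

Restricted activation can sensitize males while leaving females apparently unchanged. A responding male group and verified female expression make such a null interpretable, and the null alone does not support dose escalation. These expectations have a narrow evidence base and concern pressure amplitude during saline infusion. Visceromotor responses may behave differently, so the effect in each sex must be measured afresh.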